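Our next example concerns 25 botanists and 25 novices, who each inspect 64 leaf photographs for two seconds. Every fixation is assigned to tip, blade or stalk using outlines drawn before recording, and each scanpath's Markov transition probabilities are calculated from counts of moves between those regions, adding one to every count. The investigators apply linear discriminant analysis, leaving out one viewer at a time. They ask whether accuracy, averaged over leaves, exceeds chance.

Ask yourselves whether running this again could produce different features. With hidden Markov models it could. Their states must be estimated from a random start, so the seed can decide significance, and a permutation test on one set of fits is blind to that. There you would repeat everything across seeds and report them all.

Here the states are drawn regions and the probabilities come from counting. The same fixations always give the same numbers. The discriminant and the folds are deterministic too. There is no fitting seed to vary, so one analysis is right.

Proceed in the ordinary way. Compute the features once, keep them few, and cross-validate each leaf, learning any scaling or components from the training viewers. Average the accuracies. Next, shuffle expertise among viewers 2,000 times and cross-validate again. Count the shuffled averages that reach yours, add one, and divide by 2,001. That is your p-value. Check, as always, that the shuffles average around one half, and report that baseline alongside your accuracy.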